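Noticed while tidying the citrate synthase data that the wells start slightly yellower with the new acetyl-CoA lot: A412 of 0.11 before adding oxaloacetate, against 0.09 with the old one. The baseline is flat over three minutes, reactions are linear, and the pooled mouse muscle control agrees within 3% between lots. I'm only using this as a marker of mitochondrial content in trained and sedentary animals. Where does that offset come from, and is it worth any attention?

That offset is almost certainly a trace more free CoA in the new lot, and it needs no action. Acetyl-CoA always carries a little from manufacture or hydrolysis during storage, and its thiol reacts immediately with DTNB to give the same yellow product you measure in the assay.

An extra 0.02 absorbance units corresponds to about 2 to 3 µM thiol at a typical well path length, or roughly 1% of the usual 0.3 mM acetyl-CoA. That makes no meaningful difference to the available substrate or DTNB. Activity comes from the slope, so a constant offset drops out, and your flat baseline, linear reactions and control agreement within 3% show that the lots perform equivalently.

Keep the data from both lots without correction, note the lot change in your records, and carry on with the trained versus sedentary comparison.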